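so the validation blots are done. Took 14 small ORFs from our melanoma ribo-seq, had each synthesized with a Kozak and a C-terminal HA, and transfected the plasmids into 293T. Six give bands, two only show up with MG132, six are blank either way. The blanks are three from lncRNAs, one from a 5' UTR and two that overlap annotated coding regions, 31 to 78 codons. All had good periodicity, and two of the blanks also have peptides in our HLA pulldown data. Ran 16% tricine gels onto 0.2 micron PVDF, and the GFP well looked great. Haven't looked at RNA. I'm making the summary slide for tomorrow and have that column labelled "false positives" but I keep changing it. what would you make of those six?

I'd label them "not detected by HA western". A blank blot doesn't overturn evidence of translation, and the two with HLA peptides have independent support, provided the spectra are convincing and the peptides map uniquely. For tomorrow, show six detected, two detected only with MG132, and six not detected (two with HLA support), noting that RNA is untested.

I'd consider these explanations, in order:

1. The products are very short-lived. That fits HLA presentation, and MG132 doesn't rescue everything. A GFP fusion often stabilizes them.
2. They're lost during blotting. Your gel and membrane are right, but the smallest can still pass through or wash off, which GFP wouldn't reveal. Shorten the transfer, add a second membrane, and fix with 0.4% paraformaldehyde for 30 minutes before blocking.
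3. The constructs make little intact RNA. Check by RT-PCR across the transcript, with DNase and a no-RT control, and recode any that misplice.
4. The two overlapping ORFs may need their native upstream sequence, since ribosomes can sometimes scan past a start cloned with only a Kozak. If their RNA is fine, try restoring everything from the transcript's 5' end.

Start with that RT-PCR and HA immunofluorescence, since staining with a blank blot points to blotting losses. For any still negative, try a melanoma line. I'd also recheck that the periodicity for the two overlapping ORFs is in their own frame, because signal from the annotated CDS could produce a real false positive.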